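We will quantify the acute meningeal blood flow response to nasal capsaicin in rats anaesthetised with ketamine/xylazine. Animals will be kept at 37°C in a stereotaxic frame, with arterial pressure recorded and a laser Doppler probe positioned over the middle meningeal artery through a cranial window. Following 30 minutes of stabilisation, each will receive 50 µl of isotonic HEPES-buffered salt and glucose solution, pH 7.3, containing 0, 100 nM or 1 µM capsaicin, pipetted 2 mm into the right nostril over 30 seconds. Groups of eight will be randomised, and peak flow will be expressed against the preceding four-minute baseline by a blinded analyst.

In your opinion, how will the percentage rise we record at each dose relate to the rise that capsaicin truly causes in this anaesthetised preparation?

My first thought is that 50 µl of liquid could itself excite nasal trigeminal endings and raise meningeal flow. To mislead me, that response would have to rival capsaicin's and go unmeasured. An isotonic, near-neutral solution given slowly under anaesthesia should be a weak stimulus, and the zero-dose group receives identical handling. That group also captures the small upward bias from picking a peak out of a fluctuating trace.

Next I ask what laser Doppler was built for. It was developed on microvascular beds such as skin, and assumes that the sampled volume belongs to the tissue of interest and that red cell speeds lie within its bandwidth. Here I have an artery in a thin membrane over perfused cortex, so those assumptions hold only approximately. Unresponsive cortical signal would dilute the percentage: as a rough illustration, if it supplied a fifth of baseline, a true 30% rise would read as 24%. Very fast cells could also be undercounted. Hiding the response, however, would require background to dominate or the signal to saturate. With the probe centred on the artery, away from large pial vessels and reading within range, I expect arterial flux to dominate and any compression to be modest.

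Finally, nasal irritation could raise arterial pressure and increase flow passively. I would expect little pressure change at these low concentrations, and the recording will show it. Dividing flux by mean pressure would help distinguish dilation from a pressor effect.

I therefore expect the recorded rise at each dose, less the small vehicle response, to be a reasonable estimate of capsaicin's true effect, erring somewhat low if anything and preserving the order of the doses. I would proceed as planned and report the vehicle-subtracted percentage change in Doppler flux at 100 nM and 1 µM, with arterial pressure alongside.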